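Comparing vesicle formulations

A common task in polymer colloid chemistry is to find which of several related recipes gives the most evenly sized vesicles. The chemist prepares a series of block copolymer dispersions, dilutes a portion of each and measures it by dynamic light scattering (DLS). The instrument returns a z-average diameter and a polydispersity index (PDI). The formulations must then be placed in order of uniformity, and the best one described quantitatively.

This ordering should rest on microscopy and small-angle X-ray scattering (SAXS). DLS can flag very broad samples, but it underweights small particles, reacts to aggregates and cannot identify shape. Broad or mixed populations can therefore give PDIs below 0.1, and modest differences may point the wrong way. Nor is √PDI a dependable width.

Begin by inspecting every candidate with transmission electron microscopy, since even a good SAXS fit cannot exclude small spheres. Record SAXS at roughly 1% w/w, extending below the first minimum at q ≈ π/R, where R is the mid-membrane radius. Several fringes indicate a narrow population, whereas faded minima suggest breadth. Instrumental smearing also weakens minima and must be allowed for.

Fit a vesicle model in which radius and membrane thickness have separate Gaussian distributions, holding the stabilizer's radius of gyration at √(contour length × Kuhn length/6). Order the formulations by the radius standard deviation divided by the mean radius. Report the model alongside this value, and use a different model for multilamellar or aggregated vesicles.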